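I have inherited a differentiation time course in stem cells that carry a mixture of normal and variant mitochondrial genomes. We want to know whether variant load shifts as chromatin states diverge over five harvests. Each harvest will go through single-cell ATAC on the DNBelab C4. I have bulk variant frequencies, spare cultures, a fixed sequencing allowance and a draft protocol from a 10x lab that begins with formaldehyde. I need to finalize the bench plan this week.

Every harvest needs deep mitochondrial coverage, so the fixative is my biggest decision. On C4, formaldehyde gives a poor mitochondrial share, possibly because crosslinks stall amplification after encapsulation. Cold methanol should raise that share severalfold and improve transcription start site enrichment. I will use it throughout, with all spins lasting 5 minutes at 4°C.

1. I will hold washed cells in 1 mL of precooled absolute methanol on ice for 10 minutes.
2. I will pellet them at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again.
3. I will permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, leaving out Tween-20 and digitonin.
4. I will add 1 mL of the same buffer made at pH 7.4 without NP-40, spin at 400 × g, and wash twice more.
5. I will resuspend in PBS with 1% BSA, count with DAPI, and tagment.

Few cell types have been checked this way, so my spare cultures go first. Mixing these human cells with mouse cells should give under 1% mitochondrial contamination and around 2% mixed-species droplets. Aggregate peaks should resemble those from standard nuclei at similar depth, with roughly a quarter to a third of insertions in peaks.

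That pilot sets my budget:

Mapped read pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction).

I will take those inputs from an alignment with nuclear copies of mtDNA masked, and check that several thousand unique nuclear fragments remain per cell. If the variant drops to a fraction of a percent, I will need a more sensitive assay than Sanger sequencing to confirm it.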